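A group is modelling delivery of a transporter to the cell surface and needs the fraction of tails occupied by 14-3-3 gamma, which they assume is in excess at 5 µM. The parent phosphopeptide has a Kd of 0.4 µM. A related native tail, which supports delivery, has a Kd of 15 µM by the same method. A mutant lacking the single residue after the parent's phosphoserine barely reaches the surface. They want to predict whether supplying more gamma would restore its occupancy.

Question 1. Which Kd should represent the mutant?

Start at roughly 3 to 25 times its own parent's value, or about 1 to 10 µM. That is tighter than the functional relative, which is reasonable because related tails can differ a hundredfold. Entering a huge Kd to match the delivery defect would blame affinity for everything, although the deleted residue can also help the kinase recognise the site. The multiplier comes from only two related tails, so it needs checking here.

Question 2. Would more gamma restore occupancy?

It can raise occupancy only as far as the phosphorylated fraction, f. Use occupancy = f × P/(Kd + P), where P is the gamma concentration. With a provisional Kd of 5 µM, occupancy is half of f at 5 µM gamma and about nine tenths of f at 50 µM. If f were 0.3, tenfold more gamma would move occupancy from 0.15 to just 0.27. Binding may also shield the phosphate from removal, so f should be measured at both gamma levels.

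Question 3. How should the group obtain and check the inputs?

They should estimate f in cells on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls. They should also compare parent and mutant in a short kinase reaction, since a long one can hide a slower rate.

For Kd, they should titrate about 10 nM labelled synthetic phosphopeptide with gamma from 1 nM to 100 µM, keeping to the method used for the other tails and including unphosphorylated peptide. They then fit signal = baseline + amplitude × P/(Kd + P) and add points near the fitted Kd. Any neighbouring phosphosite calls for singly and doubly phosphorylated peptides, because a phosphate immediately upstream can greatly weaken binding.

Finally, if the mutant binds at least as tightly as the functional relative, affinity alone cannot explain its failure. The model should then consider phosphorylation and other partners, including the COPI retrieval coat, whose binding the phosphate itself can block.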